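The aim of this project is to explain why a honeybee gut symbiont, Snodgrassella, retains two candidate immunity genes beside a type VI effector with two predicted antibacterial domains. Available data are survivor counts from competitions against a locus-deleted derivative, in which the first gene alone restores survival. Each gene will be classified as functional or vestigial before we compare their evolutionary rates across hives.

Classification will await mapping in a second species, because kin lacking immunity may still resist a delivered, active domain, making its partner appear vestigial. We will select prey sensitive to each domain expressed in the appropriate compartment. To prevent masking, the attacker will lose all native antibacterial effectors while retaining Hcp secretion. It will deliver the full effector, each secreted single-domain truncation, or nothing to both species carrying neither, either or both candidates. Gene-specific rescue of log counts in either species will establish function. Unassigned genes will remain unresolved pending other prey or conditions.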